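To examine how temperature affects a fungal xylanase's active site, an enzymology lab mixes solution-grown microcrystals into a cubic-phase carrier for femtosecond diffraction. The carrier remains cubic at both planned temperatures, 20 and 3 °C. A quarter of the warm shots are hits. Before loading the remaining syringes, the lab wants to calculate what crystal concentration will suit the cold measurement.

Start with n crystals per unit volume, an effective beam cross-section A and a path length d. Random mixing gives Poisson counts with mean λ = nAd. Hits occur with probability H = 1 − exp(−λ), so the warm λ is 0.29.

It seems natural to treat n as the only variable, but d can change too. A warm carrier breaks off regularly under the pulses. A colder, stiffer one can emerge wider and gather into lumps, roughly doubling the hits from an unchanged nozzle.

Measure d dozens of times per temperature in beam-on footage, and multiply λ by the ratio of the means, cold over warm. A doubled path would give λ = 0.58 and 44% hits.

Exactly one crystal appears with probability λ exp(−λ). Such shots would fall from 86% to 74% of hits, while rising from 22% to 32% of all frames. Differentiating puts the maximum at λ = 1, or 63% hits, so dilution here would cost patterns.

Keep the present concentration and test one syringe first, because this behavior is not established across carriers.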